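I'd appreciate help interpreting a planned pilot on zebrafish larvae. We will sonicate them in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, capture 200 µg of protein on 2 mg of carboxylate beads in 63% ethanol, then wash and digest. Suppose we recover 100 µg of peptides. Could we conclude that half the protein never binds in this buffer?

You would be assigning the loss from several steps to the one that looks least promising on paper. Such judgements are unreliable when they draw on behaviour in water and the step happens in a very different solvent.

Binding looks guilty because SDS-coated proteins and beads are both negative, and the pH is lower than usual. In ethanol, though, denatured protein probably aggregates onto the beads despite that. You could overstate the binding loss and abandon a buffer that limits artificial thiol oxidation.

This method, SP3, captures over 90% of even pure albumin from your buffer, and handles mammalian lysates containing 100 mM N-ethylmaleimide. Peptide yield can still be near 50% in a working preparation, because washing, digestion and elution all take a share. I suspect larvae behave similarly, but you need to check. Save the binding supernatant and run a known fraction on a gel beside the equivalent of 10%, 20% and 50% of input. If it falls near the lowest standard, binding is sound, and you should keep putting lysate straight onto the beads at pH 6.0.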